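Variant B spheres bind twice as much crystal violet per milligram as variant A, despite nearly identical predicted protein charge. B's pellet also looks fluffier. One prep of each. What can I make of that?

My best bet is that B's prep has more accessible surface per milligram, because its spheres are smaller, more porous or loosely clustered. That would explain both the extra binding and the fluffy pellet. With one prep of each, though, you can't yet tell whether it reflects the variant, its purification or just that batch.

Check the milligrams first. Fluffy pellets are easily lost during washing and hold more water, so neither starting protein nor wet weight is reliable. Dry and weigh a washed aliquot, or dissolve one and assay the protein. Losing B would make its binding look lower, whereas a poor yield of A could create your whole difference. Also spin the supernatants again before reading at 590 nm, and include a tube without spheres, since crystal violet sticks to plastic.

The other good candidate is surface chemistry. Predicted charge doesn't tell you which residues end up exposed, and crystal violet also binds through hydrophobic and aromatic contacts. Nucleic acid carried over from purification could add negative charge too, so compare A260/A280 on the two protein stocks and repurify if B's is unexpectedly high.

If these are silks, were they purified the same way? Acid extraction without guanidine can give more porous, more negative spheres than heat extraction with it, possibly through altered folding, and that could favour a cationic dye. If the routes differed, precipitate some of each stock with 20% ammonium sulfate, redissolve in 6 M guanidine thiocyanate and dialyse against 10 mM Tris, pH 7.5. This can even out sphere size and texture, but charge and binding may not follow, so remeasure both.

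The quickest way to separate area from chemistry is to get SEM images, size and zeta potential on the spheres you already have. Smaller or rougher B spheres point to area, and for solid spheres, halving the diameter is enough to double it. A more negative zeta potential points to surface charge, and the two can occur together. If A and B match on both, repeat the binding with 0.5 M NaCl. An advantage that survives the salt suggests hydrophobic binding, while one that disappears suggests charged sites inside a more open particle.

Then make three independent preps of each, side by side, matching purification route, protein concentration, mixing and washing, and test five or six dye concentrations to separate capacity from affinity. If the gap disappears, it was prep variation. If it holds, ideally with a second protein batch, compare release before choosing B, because open particles often empty faster.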